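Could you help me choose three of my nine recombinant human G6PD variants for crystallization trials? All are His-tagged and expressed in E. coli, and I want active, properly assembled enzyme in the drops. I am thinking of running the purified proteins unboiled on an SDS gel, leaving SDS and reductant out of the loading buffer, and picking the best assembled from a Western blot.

Healthy purified G6PD runs mostly as monomer on that kind of gel, while some severe variants build up in the slowest of three dimer-region bands. These keep at most about a third of normal activity, so picking the heaviest dimer could fill your trays with defective enzyme.

The pattern has not held in every lab, so try wild type and a known Class I variant first. Incubate each at 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. Add your loading buffer, run at once without heating, and blot. Measure the monomer and each dimer band separately across at least three repeats, and assay the same preparations.

If the severe control consistently has more slow dimer and less monomer, regard candidates like it as suspect until assayed. If there is no difference, or it goes the other way, drop the blot from your selection.

A lane resembling wild type can still hold impaired protein. Set up trays with the three variants closest to wild type in activity, thermostability and tetramer content by gel filtration.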